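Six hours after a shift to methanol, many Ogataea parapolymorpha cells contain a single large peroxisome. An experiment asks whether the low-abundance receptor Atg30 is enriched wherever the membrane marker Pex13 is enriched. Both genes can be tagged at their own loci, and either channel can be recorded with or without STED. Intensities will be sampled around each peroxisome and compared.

Random detection of m counts on average adds variance of about m, while real variation of fractional size c contributes c²m². The real share is therefore q = c²m/(1 + c²m), and observed r ≈ true r × √(q1 × q2). STED lowers m, so scarce Atg30 can remain locatable while its correlation collapses. Hence record Atg30-GFP confocally, and reserve STED and Halo, which labels better than SNAP, for Pex13. Correlate along the Pex13 outline, at confocal resolution. GFP's practical advantage remains unquantified, so check that your dimmest samples give reproducible profiles.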